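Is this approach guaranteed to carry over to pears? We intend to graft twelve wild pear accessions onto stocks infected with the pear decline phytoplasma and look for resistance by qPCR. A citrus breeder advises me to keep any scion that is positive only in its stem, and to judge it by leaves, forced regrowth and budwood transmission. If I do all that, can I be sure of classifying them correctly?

No, it is not guaranteed in pear. The approach works for Candidatus Liberibacter asiaticus in greenhouse Oceanian citrus on infected Rangpur lime. There, stems can be positive up to the tip while leaves and forced regrowth stay negative and budwood does not transmit, and those three tests clearly distinguish such scions from susceptible sweet orange. For your trees, treat a stem-only positive as unresolved, since qPCR alone cannot tell living cells from dead ones.

Confirm that the stocks are infected, and include a known susceptible pear and uninfected trees. Retest each positive stem beside separately extracted midribs and young leaves from the same shoot. Then graft its budwood onto healthy susceptible pear and test the recipients. Cut back and test regrowth last.

Pear decline phytoplasma levels in shoots vary with season, so sample and take budwood in late summer or autumn. Expect the susceptible controls to have positive leaves and to transmit. Once they do, shortlist the accessions that are negative in leaves, regrowth and recipients, and keep every stem-only tree until that comparison is complete.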